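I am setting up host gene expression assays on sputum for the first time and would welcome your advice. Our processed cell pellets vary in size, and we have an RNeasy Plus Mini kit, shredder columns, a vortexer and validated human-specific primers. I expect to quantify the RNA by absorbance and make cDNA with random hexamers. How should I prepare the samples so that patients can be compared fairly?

The essential addition is bead disruption ahead of DNA removal. Shredding homogenises human material, but bacteria probably stay whole and shield their DNA from the gDNA eliminator. Even with your primers, this DNA exaggerates RNA concentration and may compete for reagents during random priming.

1. Divide the pellets into portions of about one million cells.
2. Add 350–600 µL RLT Plus, remembering that beads hold back some liquid.
3. Vortex with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes. Do not substitute 3 mm glass beads, which leave some DNA behind.
4. Spin for 1 minute at 12,000 × g.
5. Run the supernatant through the eliminator and purify RNA from the flow-through.

Leave out DNase. Clearance that way can take several rounds, degrading RNA and costing roughly a third to a half of total nucleic acid.

Experience is limited to stable COPD, so pilot split samples with and without beads. Check that your polymerase gives no band with universal bacterial primers alone, then test RNA that has not been reverse transcribed. Aim for no band there either.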